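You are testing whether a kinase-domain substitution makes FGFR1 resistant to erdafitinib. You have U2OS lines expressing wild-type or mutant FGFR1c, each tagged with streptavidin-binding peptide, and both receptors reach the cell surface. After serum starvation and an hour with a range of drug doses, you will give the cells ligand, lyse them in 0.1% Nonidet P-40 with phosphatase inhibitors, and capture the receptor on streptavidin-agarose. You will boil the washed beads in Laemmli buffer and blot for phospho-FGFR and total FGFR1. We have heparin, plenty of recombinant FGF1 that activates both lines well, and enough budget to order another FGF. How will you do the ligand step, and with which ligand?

The readout is phosphorylation of captured FGFR1c across a range of erdafitinib doses, so the ligand only needs to activate both receptors strongly and reproducibly. FGF1 already does that in these lines, and the substitution lies in the kinase domain, on the other side of the membrane from the ligand site.

FGF1 activates all the FGF receptors, which could matter if I were reading ERK in whole lysate. Here the tag selects the receptor of interest. An endogenous partner might come down with it in mild detergent, but should be a minor contributor beside the expressed receptor. FGF2 also activates several receptors, so buying it would not remove that possibility.

Free FGF1 is not very stable at 37 °C, but heparin stabilises it and the stimulation is brief. Heparin also supports receptor dimerisation, and should not disturb capture once the medium is washed away. Any ligand carried onto the beads is far too small to be confused with the receptor band.

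The more realistic way to distort the result is to change the medium when adding ligand. Erdafitinib is reversible, so diluting it could let phosphorylation recover and exaggerate resistance. Adding a small volume directly avoids this. The mutant could also have higher basal activity, which would make raw band intensities misleading, so each curve needs expressing relative to its own stimulated, drug-free value after correction for total FGFR1.

I will use the FGF1 we have and order nothing. After the hour with drug, I will add a hundredfold concentrated premix to give 50 ng/mL FGF1 and 10 µg/mL heparin, leave the cells for ten minutes at 37 °C, then rinse with ice-cold PBS and lyse immediately. My two precautions are to keep erdafitinib present throughout stimulation, with DMSO matched across wells, and to include a heparin-only, drug-free well for each line to show basal phosphorylation. I am confident that this ligand step will reveal a substantial shift in drug sensitivity if the substitution causes one.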